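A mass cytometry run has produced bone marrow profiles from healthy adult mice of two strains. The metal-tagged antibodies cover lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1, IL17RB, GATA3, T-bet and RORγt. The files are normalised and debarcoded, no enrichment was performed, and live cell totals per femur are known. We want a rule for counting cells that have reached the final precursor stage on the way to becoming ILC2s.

Most analysts would begin by selecting α4β7⁺ progenitors. To see why that misses most of the target, follow what a developing cell displays, whichever instrument reads it.

An uncommitted progenitor carries PD-1, IL18Rα and abundant α4β7. At commitment it gains IL17RB, and α4β7 falls. Next it loses PD-1 while α4β7 stays low, becoming the late precursor. ST2 then appears, and only afterwards is IL18Rα lost. Each gate follows from this order.

1. All these stages lack mature lineage markers. From live singlets, remove cells bearing CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 or Ter119.
2. All are CD127⁺ CD135⁻, so select that population.
3. The target comes after the fall in α4β7, so accept every α4β7 intensity. This choice matters most.
4. The target precedes both ST2 gain and IL18Rα loss, so select ST2⁻ IL18Rα⁺ events. CD25 cannot stand in for ST2, because roughly one ILC2 in twenty lacks it.
5. The target has gained IL17RB and shed PD-1, so count PD-1⁻ IL17RB⁺ events.
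6. The sample was unenriched, so estimate cells per femur as (target events ÷ live singlet events) × live cells per femur.

Place boundaries with metal-minus-one controls. Uncommitted progenitors provide positive references for PD-1 and IL18Rα, and ILC2s do so for ST2 and IL17RB. Confirm that the target lacks T-bet and RORγt. GATA3 cannot settle the stage, since it is already high before commitment and dips somewhat in late precursors.

The order assumed here has limited supporting evidence, so check that α4β7 is lower on the target than on PD-1⁺ IL17RB⁻ cells. Because mass cytometry destroys cells, test their fate with a parallel fluorescence sort. Five days on OP9-DL1 with 20 ng/ml IL-7 and 50 ng/ml SCF should give mostly CD25⁺ ICOS-high ILC2s. Showing that individual cells are committed would take clonal assays.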